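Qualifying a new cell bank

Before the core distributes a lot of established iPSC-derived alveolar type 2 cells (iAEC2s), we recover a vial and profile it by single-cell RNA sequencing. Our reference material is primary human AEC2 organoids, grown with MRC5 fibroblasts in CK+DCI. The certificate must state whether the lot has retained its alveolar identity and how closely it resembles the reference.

1. Start reference organoids about 21 days before capture, because they grow slowly.
2. Plate the lot about 7 days before capture, so both reach similar confluence together.
3. Use CK+DCI, but omit the reference's feeders. Within a week, MRC5 cells lower SFTPC in iAEC2s and turn some into KRT17-positive transitional cells, which could fail a good lot.
4. Record the differing feeders and durations, since both affect interpretation.
5. For new lines, check both markers after a week with and without MRC5, because the evidence covers only one line.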